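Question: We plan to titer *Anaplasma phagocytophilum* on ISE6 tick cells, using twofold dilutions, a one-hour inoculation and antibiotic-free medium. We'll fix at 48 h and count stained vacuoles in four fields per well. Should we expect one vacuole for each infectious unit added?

Best answer: Two days pass unobserved between trigger and readout. Over such gaps, turnover can erase the early state. Low oxygen, for instance, suppresses interferon output by natural killer cells in mixed blood cultures, yet after a week the difference reverses, probably because the controls divide and lose output.

Here, vacuoles could empty before you count them. I suspect an underestimate, although reinfection could push the other way. In mammalian RF/6A cells, release starts at about 18 h, removing primary vacuoles and seeding secondary ones, and 26 h counts are about fourfold low. Adding 105 µM chloramphenicol at 16 h preserves one round for counting at 24–26 h.

Tick cells need their own timing. Transfer hourly supernatants onto fresh cells to find when release begins, then add the drug about two hours earlier and keep it on until fixation. Counts should halve with each dilution.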